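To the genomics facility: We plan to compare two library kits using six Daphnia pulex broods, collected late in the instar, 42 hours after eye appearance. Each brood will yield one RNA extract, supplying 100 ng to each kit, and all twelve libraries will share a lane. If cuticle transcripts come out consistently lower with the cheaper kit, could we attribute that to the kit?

Reply: Samples matched by age just before a rapid developmental change do make me pause, since equally old animals can be unequally advanced. In Daphnia, a group containing more broods that have yet to reach premolt shows less of every transcript that rises before molting, which can pass for an effect of whatever is being tested.

That requires the two sides of the comparison to contain different animals. Yours draw on the same six extracts. However far a brood has progressed toward its molt, both kits receive the same mixture of transcripts from it, so molt phase cannot differ between them.

Yes, you could attribute a consistent difference to the kit. Run the ordinary paired analysis, `~ extract + kit`, keep all six pairs, and report the fold changes with your usual false discovery correction.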